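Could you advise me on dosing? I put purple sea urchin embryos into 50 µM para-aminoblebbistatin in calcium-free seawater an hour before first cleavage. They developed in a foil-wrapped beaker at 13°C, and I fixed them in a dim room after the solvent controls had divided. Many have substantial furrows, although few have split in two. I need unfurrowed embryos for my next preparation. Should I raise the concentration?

The usual response is to increase the dose, which can miss the cause if live embryos were brightly lit. About 5–7 minutes of intense white light can release this drug's block without washout. Yours developed under foil and were fixed in dim light, so go ahead and raise it. Furrowing that mostly fails is expected at 50 µM. Use 100 µM, adding the stock while vortexing rapidly, and keep your timing and handling unchanged. Some elongation or slight constriction is normal even when the block holds.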